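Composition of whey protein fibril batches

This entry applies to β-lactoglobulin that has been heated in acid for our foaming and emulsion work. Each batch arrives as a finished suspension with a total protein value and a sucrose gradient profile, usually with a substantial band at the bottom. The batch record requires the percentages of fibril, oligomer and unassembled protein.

1. Resuspend gently and save an unspun portion. Avoid sonication, which makes fragments that pellet poorly.
2. Centrifuge in sucrose-free batch buffer at 100,000g for 30 minutes. This is the essential step, because the supplied profile cannot distinguish fibrils from any dense oligomers sharing their layer.
3. Calculate s as supernatant concentration over unspun concentration. Include peptides, since hot acid cleaves this protein.
4. Transfer the supernatant at once, before it changes, to 10–50% sucrose steps. Spin at 113,000g for 4 hours, with monomer, fibrils and whole batch as position references.
5. Assay all fractions, allowing for volume, and find m, the proportion in the monomer zone. Deeper material is oligomer because fibrils have been removed.
6. Record fibril as 100(1 − s)%, unassembled protein as 100sm% and oligomer as 100s(1 − m)%. Compare recovered with loaded protein, since these formulas conceal losses.
7. Validate the spin, whose support comes mostly from one synuclein variant. Extend it if control fibrils fail to clear or microscopy finds fibrils in the supernatant's bottom fraction. Label a pellet that is not clearly fibrillar "pelletable material".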